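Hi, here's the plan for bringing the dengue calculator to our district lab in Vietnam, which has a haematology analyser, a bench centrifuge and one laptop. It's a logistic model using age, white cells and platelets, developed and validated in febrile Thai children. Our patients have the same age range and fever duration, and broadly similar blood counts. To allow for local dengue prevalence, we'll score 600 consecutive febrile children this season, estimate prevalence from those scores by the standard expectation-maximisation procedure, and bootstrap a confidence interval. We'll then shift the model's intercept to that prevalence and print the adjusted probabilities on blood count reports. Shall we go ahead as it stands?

The calculator registers age, white cells and platelets. Expectation-maximisation then finds the proportion of dengue that best explains the local scores, assuming that children with and without dengue each look like their Thai counterparts. The estimate therefore reflects how many children have dengue-like counts, whatever caused them.

Age and day of illness strongly affect those counts, but both are matched. Six hundred consecutive children should limit selection bias and give reasonable precision, and the computation is trivial on a laptop. An intercept shift is also the correct adjustment if prevalence alone differs.

The unresolved issue is the children without dengue. Scrub typhus, other viral infections and, where present, malaria can lower platelets or white cells, and their share of fevers varies by place and season. More of these illnesses would be read as more dengue. Broadly similar overall counts do not exclude this, because less dengue with more mimics can produce almost the same distribution. For illustration, if a dengue-like pattern occurs in 80% of cases and 10% of other fevers, a prevalence of 30% gives that pattern in 31% of children. So does a prevalence of about 18% when 20% of other fevers show it. The procedure would report roughly 30% in both settings.

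Bootstrapping would repeat the same assumption in every resample, giving a possibly narrow interval around the wrong value. That error would then enter every printed probability and could steer clinicians away from a treatable infection. Nothing in the plan could reveal it, since no local child has a confirmed diagnosis.

The plan should not go ahead as it stands, because the risk of miscalibration is substantial and unmeasured. The bench centrifuge allows serum to be separated from the same 600 children, or a sizeable random subset, and sent to a reference laboratory for dengue PCR or NS1 with IgM. Those diagnoses should be used to check and refit the intercept and slope, with probabilities kept off reports until local calibration is shown to be adequate.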